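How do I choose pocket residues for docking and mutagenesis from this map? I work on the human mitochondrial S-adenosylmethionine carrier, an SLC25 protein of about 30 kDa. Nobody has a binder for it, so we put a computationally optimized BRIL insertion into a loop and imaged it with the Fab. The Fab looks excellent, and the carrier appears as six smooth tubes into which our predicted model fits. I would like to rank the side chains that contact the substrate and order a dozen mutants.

A ranking made now would present the prediction's side chains as experimental observations. Smooth tubes establish neither rotamers nor helical register, so you could easily mutate the wrong residues. The likely cause is bending at the BRIL junctions, which lets the Fab align well while the carrier blurs. More particles are unlikely to cure that.

Get a more rigid attachment first by borrowing an epitope.

1. Take the published structure of uncoupling protein 1 with the nanobody that binds its loop between transmembrane helices 4 and 5.
2. Check that your corresponding loop has a similar length, varies among orthologs and tolerates mutation. If it is needed for function, stay with BRIL and try other junctions.
3. Superpose that complex on your model and replace the full epitope segment, roughly 20 residues. Join where the backbones coincide, keeping the helical register and adding no linkers.
4. Mutate neighboring positions that brace the loop or meet the nanobody to match the donor. Look especially just beyond the joins.
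5. Adapt the nanobody to NabFab, the universal anti-nanobody Fab, by copying the Fab-contacting framework residues from TC-Nb4. Leave the antigen contacts alone, and check whether the amino terminus needs a short trim.
6. Compare the chimera's expression and transport with wild type.
7. Purify it, starting with undecyl maltoside, and add the adapted nanobody, NabFab and the anti-Fab nanobody that stiffens the elbow. Freeze only after all four coelute.
8. Look for side chains in the carrier's own helices in a pilot map. This can work where BRIL fails, but the evidence comes from a single carrier, so yours needs checking.
9. Use your existing coarse map to confirm that the overall conformation is preserved.

Then build the pocket, dock against side chains that have clear density, and disregard contacts with the grafted loop, which is not native. Make your test mutations in the wild-type background.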